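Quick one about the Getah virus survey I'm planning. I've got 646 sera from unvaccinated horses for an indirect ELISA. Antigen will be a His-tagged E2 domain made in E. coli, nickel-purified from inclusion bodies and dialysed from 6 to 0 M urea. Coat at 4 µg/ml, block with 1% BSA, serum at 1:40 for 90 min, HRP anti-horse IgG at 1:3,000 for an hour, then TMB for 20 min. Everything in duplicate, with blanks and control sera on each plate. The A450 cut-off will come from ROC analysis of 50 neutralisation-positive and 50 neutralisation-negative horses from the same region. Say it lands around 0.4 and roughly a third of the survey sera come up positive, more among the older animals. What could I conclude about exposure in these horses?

An indirect ELISA works most simply with a soluble, clean antigen resembling what the immune system encountered. Native E2 is glycosylated, disulphide-bonded and paired with E1, whereas a bacterial fragment recovered from urea may be partly misfolded and carry E. coli proteins. Antibodies to conformational epitopes could therefore be missed, while antibacterial antibodies could add background at 1:40.

However, the assay only needs enough surviving epitopes to separate exposed from unexposed horses. Infection produces a polyclonal response that usually includes antibodies to linear and locally folded parts of E2, and the neutralisation panel tests this very preparation against local sera. For background to explain a third of horses scoring positive, about 17 of the 50 negatives would have to exceed the cut-off, which would be obvious. Serious epitope loss would be equally visible among the positives. If sensitivity and specificity were both roughly 90%, an apparent 33% would correct to about 29%, leaving the interpretation intact.

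The assay also relies on the antibodies having been raised by Getah virus. Related alphaviruses, particularly Ross River virus, can cross-react, sometimes even in neutralisation. They would have to be common locally to explain much of the result, so this matters mainly where their ranges overlap, such as in Australasia.

Provided the ROC analysis shows good separation, the reasonable conclusion is that roughly a third of the sampled horses have been naturally infected with Getah virus. Sampling uncertainty is about four percentage points either way, and somewhat more after correcting for the estimated sensitivity and specificity. Higher positivity in older animals fits exposure accumulating over successive mosquito seasons, although an earlier outbreak could give a similar pattern. The result does not date infections or demonstrate current infection or disease, and positives in foals under about six months may reflect maternal antibody.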